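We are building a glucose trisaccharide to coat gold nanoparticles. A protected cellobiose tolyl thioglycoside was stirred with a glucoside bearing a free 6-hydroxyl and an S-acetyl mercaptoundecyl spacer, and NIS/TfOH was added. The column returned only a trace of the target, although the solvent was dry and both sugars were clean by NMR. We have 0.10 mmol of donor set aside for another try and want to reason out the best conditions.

An isolated yield records the outcome of every reaction competing in the flask. The desired one begins when an electrophile attacks the donor's sulfur, creating a reactive glycosyl species that the alcohol captures.

Your spacer offers a second sulfur. A thioester looks too weak a nucleophile to matter, but the promoter probably attacks it too, and a long spacer offers no shelter from a dissolved reagent. Switching to p-toluenesulfenyl chloride (p-TolSCl)/AgOTf with both sugars present leaves that competition in place.

Only the donor needs to meet the electrophile. You can therefore separate the two events in time, using just enough p-TolSCl for the donor to consume it all. That gives the preactivation procedure:

1. Dry the donor (0.10 mmol), without acceptor, over activated 4 Å sieves in anhydrous dichloromethane (1.0 mL), stirring for 30 minutes. Chill to −78 °C.
2. Introduce AgOTf (0.30 mmol) in 1:1 ether/dichloromethane directly into the solution and stir for five minutes.
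3. Inject exactly 0.10 mmol of p-TolSCl from a microsyringe. It should decolorize within seconds.
4. Verify by TLC that no donor remains, which usually takes under ten minutes. Lasting color or donor means you should stop and examine reagent quality.
5. Now let the acceptor (0.090 mmol) in dichloromethane trickle down the chilled glass.
6. Bring the flask to −20 °C over an hour, add diisopropylethylamine once the acceptor has gone, and filter through Celite.

Since side reactions also consume acceptor, establish success by product mass and by S-acetyl resonances near 2.3 ppm (proton) and 195 ppm (carbon). About 70% is attainable, though 50% is a safer assumption for a new pair.

The mechanism is an inference from limited evidence, so treat this run as your test. The argument also assumes that the activated donor survives the wait. If it cannot, attach the sulfur later or change to an imidate.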